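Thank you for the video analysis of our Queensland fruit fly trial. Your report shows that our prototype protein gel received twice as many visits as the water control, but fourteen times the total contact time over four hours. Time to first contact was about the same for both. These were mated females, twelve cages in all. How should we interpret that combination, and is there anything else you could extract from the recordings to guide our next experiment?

The gel keeps flies longer than water does, but that may not be due to the protein. Water can set the baseline too low, because flies may visit and linger at a moist, raised gel with no food value. Whether Queensland fruit flies do so needs checking with a plain gel blank.

Twice the visits and fourteen times the contact time means the average visit lasted about seven times as long. Similar times to first contact suggest that flies came across both by chance, and the extra visits could be returns by flies that stayed nearby. However, a small cage can hide attraction because odour fills it and everything is easy to find. Contact also isn't proof of intake, since long visits could reflect a good meal, slow feeding on a stiff gel, or sticking.

From the recordings, the first thing to extract is the result for each cage, with the distribution of visit lengths. The cages are your replicates, and this would show whether a few long stays drive the total. If the water dried, we would repeat the comparison for the period before that, although any remaining advantage could still come from the gel base. Next, we would split the four hours into half-hour intervals. Shortening visits would suggest satiation or drying, although video alone may not separate the two. Approach paths could show whether flies head towards the gel, and departures whether they leave freely and circle back. Proboscis contact can be scored only if the resolution and angle allow, and repeat visits only while an individual stays trackable.

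For the next experiment, I would pair your gel with an equal-sized dab of plain agar (try 1 to 2%, checking that it lasts four hours), and run agar against water in separate cages. If agar beats water and your gel doesn't beat agar, you haven't yet shown that the ingredients hold the flies.

I would also measure intake directly. Compare fresh gel, gel aged on leaves for one and three days, the gel base without protein, and a standard commercial protein bait. Add food dye, expose the flies for about an hour, then freeze them and measure the extracted dye against undyed flies. Eight to twelve cages per treatment is a reasonable start, with water and sugar available separately. Keep age and protein history the same throughout, because recently protein-fed females respond much less.

If the gel needs to draw flies across a canopy, also test it under mesh against a covered agar blank in a field cage. Good intake without attraction would argue for more closely spaced spots or an added volatile lure.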